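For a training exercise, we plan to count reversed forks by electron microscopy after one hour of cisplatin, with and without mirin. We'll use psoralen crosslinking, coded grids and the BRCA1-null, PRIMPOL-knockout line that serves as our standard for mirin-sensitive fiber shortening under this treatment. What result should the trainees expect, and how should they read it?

Whenever recovery under an inhibitor is used to measure loss, ask whether the drug also affects a competing process, since that would be folded into the answer. With mirin, the competitor is PRIMPOL repriming. Where repriming is high, mirin suppresses detectable gaps and may shift those forks toward reversal, making rare formation look like degradation.

That requires repriming forks to divert, and your cells have no PRIMPOL to produce them. Their degradation is also established by fibers under the same treatment.

So go ahead with the ordinary comparison. Expect few reversed forks with cisplatin alone and more with mirin. The trainees can read that increase conventionally, as evidence that forks reverse and are then degraded by MRE11 when BRCA1 isn't there to protect them.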